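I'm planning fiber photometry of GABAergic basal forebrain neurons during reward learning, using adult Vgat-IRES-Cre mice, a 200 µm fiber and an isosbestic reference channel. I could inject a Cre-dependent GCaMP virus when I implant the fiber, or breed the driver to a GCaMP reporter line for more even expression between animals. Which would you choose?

The two routes give Cre very different lengths of time in which to act. Recombination is permanent, so a sensor gene carried from the embryo onward can be switched on in cells that later adopt another identity. Your fiber sums light from all of them, and the reference channel cannot remove real calcium signals from the wrong neurons. Since neighboring cholinergic cells respond to reinforcement, you could credit their activity to GABAergic cells.

I would inject. In this region, a Vgat cross with a ZsGreen reporter can label most cholinergic neurons, whereas adult virus labels only a few percent. Whether your GCaMP cross would do so needs checking, especially as findings are mixed between labs. The problem also depends on the driver, since ChAT-Cre crosses here are usually as specific as virus.

For patching, the starting recipe is about 30 nl at eight weeks of age, followed by four weeks for expression. Pilot that volume to see whether it gives enough signal under your fiber. Before training animals, confirm that sensor-positive cells contain Vgat RNA and that very few stain for ChAT.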